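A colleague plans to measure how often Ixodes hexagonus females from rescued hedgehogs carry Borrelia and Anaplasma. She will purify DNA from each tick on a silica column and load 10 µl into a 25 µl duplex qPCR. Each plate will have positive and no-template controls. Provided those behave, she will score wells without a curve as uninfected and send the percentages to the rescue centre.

Those controls cannot vouch for individual extracts. Extracts of female Ixodes ricinus from pets, even flat ones, can silence either target at this loading. Laboratories disagree in their findings, and hedgehog ticks need their own test. She should run about 20 negatives, spiked with both targets, at 10 and 2 µl against a spike-only control, counting dropouts per target. Without inhibition, her plan stands, with spot checks. If it persists at 2 µl, she should try dilution or re-purification and respike. If 2 µl removes it, she should retest all negatives there before reporting.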